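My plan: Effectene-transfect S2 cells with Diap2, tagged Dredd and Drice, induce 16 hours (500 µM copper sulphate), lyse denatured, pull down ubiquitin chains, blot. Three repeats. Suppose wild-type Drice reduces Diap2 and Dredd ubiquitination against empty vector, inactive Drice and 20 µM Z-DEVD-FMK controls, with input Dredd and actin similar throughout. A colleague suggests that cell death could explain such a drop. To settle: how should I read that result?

Drice is an executioner caspase, so I have to take the colleague's point seriously. Inactive Drice and Z-DEVD-FMK would prevent both killing and specific cleavage, so those controls alone can't separate the two.

How much death would it take? To lower the signal substantially, I would have to lose a comparable share of the transfected cells. Actin could hide that, since untransfected cells contribute to it, but tagged Dredd comes only from transfected cells, largely the same ones that received Drice. Its input holds steady, so that population is still represented and less of its Dredd is ubiquitinated. Cells could be in early apoptosis while retaining Dredd, but nothing here points to that, and denaturing lysis limits chain loss after harvest.

I also wonder whether there is simply less Diap2, since Drice can bind and cleave it. That would affect the mechanism I claim, so I would check input Diap2 for loss or a cleavage fragment before saying that each molecule carries less ubiquitin.

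I would read the result as Drice reducing Diap2 and Dredd ubiquitination through its catalytic activity, plausibly by cleaving Diap2, the ligase for Dredd. Cell death is an unlikely explanation, and the steady Dredd input is what I would show the colleague.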